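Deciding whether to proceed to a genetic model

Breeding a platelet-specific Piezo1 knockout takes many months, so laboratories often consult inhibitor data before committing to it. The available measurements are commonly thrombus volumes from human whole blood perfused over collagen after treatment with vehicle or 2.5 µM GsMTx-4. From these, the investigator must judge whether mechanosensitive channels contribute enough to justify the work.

The usual first move is to treat the reduction from vehicle as the effect a knockout might reproduce. This can promise too much. GsMTx-4 at this dose also diminishes P2X1 calcium responses by around 40%, and that ATP-gated channel sustains thrombus growth in whole blood. The decision should rest on the inhibition that persists when P2X1 is already fully blocked.

1. Validate the blockade. Stimulate Fura-2-loaded washed platelets with 10 µM α,β-methylene ATP in the presence of external calcium and 0.32 U/mL apyrase, which preserves P2X1 responsiveness. NF449 at 1 µM should eliminate the signal. Examine the working dose of GsMTx-4 in parallel.
2. Prepare four solvent-matched portions of each donor's blood, containing vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), or both agents (NG). Half a minute with GsMTx-4 before perfusion is sufficient.
3. Measure thrombus volumes and compute 100 × (1 − NG/N) donor by donor. This is the central result, because neither sample has working P2X1. Accompany it with 100 × (N − NG)/C, which uses untreated volume as its denominator. Departures from the two-arm estimate do not purely measure off-target action, as pathways can overlap and less thrombus remains after NF449.
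4. Examine the controls. NF449 alone should remove roughly a third of the volume in PPACK-anticoagulated blood, although that expectation rests on limited evidence. If it removes nothing, investigate desensitisation or antagonist failure, particularly in recalcified citrated blood.
5. Test shear dependence by confirming that GsMTx-4 spares collagen-induced aggregation in stirred suspensions.

If NG lies consistently below N, there is a P2X1-independent, GsMTx-4-sensitive component worth pursuing. If the two are similar, the case for breeding is weaker, however large the original reduction appeared. Piezo1 is the leading candidate for such a component, but only genetic evidence can establish its role.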